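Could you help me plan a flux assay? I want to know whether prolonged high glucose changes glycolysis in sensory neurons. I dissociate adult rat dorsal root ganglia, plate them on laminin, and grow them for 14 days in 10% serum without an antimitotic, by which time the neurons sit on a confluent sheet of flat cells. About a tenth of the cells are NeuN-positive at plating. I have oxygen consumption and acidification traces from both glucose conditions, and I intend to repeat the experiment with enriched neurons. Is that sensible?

A hasty report would call the present acidification traces neuronal, when any difference could come from the number or metabolism of the flat cells. Your plan to enrich is sound.

Enrichment can be wasted effort when adult rat ganglion cells are assayed the day after dissociation. At that stage the neurons can dominate both readouts despite being a tenth of the cells, probably because they are so large, and sister wells with the neurons washed off can confirm it. Your cultures, however, have had two weeks in serum with nothing to stop division. The non-neuronal cells have multiplied into a sheet, so there is no reason to expect their signal to be negligible. Go ahead as follows.

1. Prepare fresh cells, and remove myelin and debris by spinning through 15% bovine serum albumin.

2. Enrich the neurons with your laboratory's established procedure. Compare their diameters before and after, because handling can lose the large ones.

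3. Split each rat's cells between the glucose conditions on one plate, and include an osmotic control. Restrain regrowth with an antimitotic at a dose the neurons tolerate, using the same exposure throughout.

4. On day 14, assay all conditions in the same medium with identical injections, and subtract the background from cell-free wells.

5. Fix the wells, stain with NeuN and DAPI, and count cells in the measured area. Purity on the assay day matters most, since a few dividing cells can undo the enrichment.

6. Normalize to nuclei, confirm that the neuronal proportion is high and similar between conditions, and analyze the results as pairs within each rat.

Keep the traces you already have, and describe them as measurements of mixed cultures.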